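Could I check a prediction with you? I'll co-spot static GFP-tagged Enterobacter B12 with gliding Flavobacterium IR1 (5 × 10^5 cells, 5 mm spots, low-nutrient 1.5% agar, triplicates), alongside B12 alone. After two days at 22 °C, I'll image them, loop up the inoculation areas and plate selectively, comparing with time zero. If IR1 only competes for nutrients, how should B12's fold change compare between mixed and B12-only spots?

With competition alone, B12 should increase less in the mixed spots than on its own, or about equally if competition is weak, but its fold change should stay at or above roughly one. Losing nutrients to IR1 limits how often B12 divides, and Enterobacter readily survives two days of starvation at 22 °C. A count well below time zero would therefore point to killing.

Could gliding IR1 mimic that by pushing B12 out of the area you loop up? It might shift some cells, but think about how many it would have to move. If B12 grew even tenfold, more than 90% would have to leave the 5 mm spot just to bring the count below its starting value. That would be wholesale relocation of a static strain, and it would be obvious in your images as GFP spreading across the spot's edge. Modest displacement won't change the reading.

So compare each count with time zero across your triplicates. A smaller increase fits competition, while a substantial net loss needs something more.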